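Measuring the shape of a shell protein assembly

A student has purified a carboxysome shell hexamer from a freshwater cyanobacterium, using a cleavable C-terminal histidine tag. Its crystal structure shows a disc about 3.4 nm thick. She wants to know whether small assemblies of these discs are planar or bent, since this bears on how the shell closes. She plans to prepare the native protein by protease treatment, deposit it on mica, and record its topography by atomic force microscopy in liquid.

A hasty experiment could report a flat sheet when the flatness came from the preparation. Mica is negatively charged, and the cleaved protein may not bind at all. Magnesium and extra protein can restore coverage, but direct adhesion probably pulls the sheet flat. A short, flexible cationic tag can instead hold it just above the surface, with room to bend. The student should therefore image the protein with its tag on.

1. Retain the tag, linker and protease site. Locate the tagged face in the structure, because it will probably point toward the mica.

2. Use phosphate or MES at pH 6.5 without divalent cations. Histidines gain charge below pH 7, and these buffers support extended curved assemblies of carboxysome proteins.

3. Deposit about 50–100 ng, aiming for islands separated by bare mica. If nothing binds, lower the pH by half a unit or add a little protein before trying magnesium. Coverage can rise abruptly.

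4. Allow tens of minutes, up to about an hour, and rescan to follow progress. Avoid glutaraldehyde, which can disrupt sheets. Do not average scans taken minutes apart, because patches remodel.

5. Measure height above the mica. A layer standing roughly a nanometre higher than its structural thickness is consistent with tethering.

6. Draw cross-sections through individual patches and calculate slope = arctan(rim rise / horizontal distance). Relief well below one hexamer thickness argues against stacking, and bending in isolated islands argues against crowding.

If material allows, check whether curvature survives a different linker or a short lysine tag, and whether a related protein with the same tag stays flat. These controls matter because the evidence comes from one protein family and does not separate the effects of tag, magnesium and loading. Some proteins are flat even when tethered, and bending on mica does not establish bending in cells.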